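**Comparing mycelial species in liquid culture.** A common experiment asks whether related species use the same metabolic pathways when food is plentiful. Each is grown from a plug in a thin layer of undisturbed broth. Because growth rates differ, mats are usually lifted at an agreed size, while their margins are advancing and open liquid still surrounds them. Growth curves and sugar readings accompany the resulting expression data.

Harvest according to the free amino acids left in the broth, and use mat size only for scheduling. Half the supply may be gone at one-fifth coverage, and mycelium keeps gaining mass after the rest disappears, even with sugar left over. Since species respond differently to depletion, late sampling distorts comparisons.

Filter and deproteinize each culture's broth, assay its amino acids, and express the result relative to uninoculated medium. Compare cultures retaining similar amounts, roughly half or more. This level is not proven harmless, so check important findings in younger mats.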